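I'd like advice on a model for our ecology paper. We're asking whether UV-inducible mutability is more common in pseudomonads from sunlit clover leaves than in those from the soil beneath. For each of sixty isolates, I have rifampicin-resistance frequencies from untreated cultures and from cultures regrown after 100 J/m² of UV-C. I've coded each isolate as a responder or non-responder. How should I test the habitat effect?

The usual choice is logistic regression of responder status on habitat, but your non-responders may include mutable isolates that were killed too heavily to show it. If soil isolates are more UV-sensitive, that alone could create an apparent habitat effect. Repair the classification first.

1. Keep clear positives and recode the negatives as inconclusive. Do not discard sensitive isolates, which can carry several Pol V operons.
2. Retest the negatives at 0, 2, 5, 10, 20 and 100 J/m², using independent exponential cultures, uniform medium, density and depth, and controls with and without Pol V.
3. Determine survival directly after exposure, then mutant frequencies after overnight growth in the dark.
4. Express induction as the ratio of irradiated to untreated median frequency, and identify responders with multiplicity-corrected rank tests.
5. Extend downward wherever the bottom dose is strongest or still very lethal. The range is provisional because few strains underpin it.

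Now fit your regression, scoring "not detected" only where the series included well-survived low doses. Present survival by habitat too, so readers can distinguish tolerance from mutability.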